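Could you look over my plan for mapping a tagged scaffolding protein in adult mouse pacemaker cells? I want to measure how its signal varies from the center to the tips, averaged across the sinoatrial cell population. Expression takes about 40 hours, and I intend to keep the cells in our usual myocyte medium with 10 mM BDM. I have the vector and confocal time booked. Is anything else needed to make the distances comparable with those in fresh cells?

Replace BDM with 20 µM (S)-nitro-blebbistatin, which keeps both length and spindle fraction. In BDM, as without an uncoupler, cells shorten and round by 40 hours, distorting your distances even though a few still look fresh. Plain blebbistatin near 6.5 µM keeps length, but sacrifices some spindles and fluoresces.

Experience varies between labs, so first split your isolations among these supplements and none. In random wide fields at 0 and 40 hours, measure midline length and the percentage of all cells, including round ones, that are elongated.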